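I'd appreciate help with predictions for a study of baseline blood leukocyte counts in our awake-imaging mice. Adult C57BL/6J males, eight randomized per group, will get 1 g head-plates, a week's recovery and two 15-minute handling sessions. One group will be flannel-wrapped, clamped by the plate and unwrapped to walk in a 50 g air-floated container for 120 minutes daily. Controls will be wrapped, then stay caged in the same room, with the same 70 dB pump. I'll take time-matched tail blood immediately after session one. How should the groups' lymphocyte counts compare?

Let's start with what both groups share. Surgery and head-plate cement can leave some inflammation after a week, the plate adds a small load, flannel wrapping is brief restraint, and the pump is a mild stressor. Tail sampling also disturbs mice, but if we bleed quickly, these should shift both groups similarly.

Now we add the clamp and container. Does being able to walk make fixation innocuous? These mice have never been clamped, cannot escape, and stand on an unfamiliar sliding floor about twice their mass. Two handling sessions accustom them to us, but hardly to that. We should expect sustained corticosterone release, whereas the controls' response to wrapping should largely subside. Corticosterone moves lymphocytes from blood into tissues such as bone marrow, and two hours is ample time for a substantial fall.

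Could walking and adrenaline push counts up instead? They do mobilize lymphocytes, but mainly in the first minutes. Airflow and two hours without water might also concentrate the blood, though by roughly a few percent, far too little to offset redistribution.

So we predict clearly lower lymphocyte counts in the head-fixed mice, as a rough estimate by 30–60%, with a higher neutrophil-to-lymphocyte ratio. That sample will reflect acute stress, so we shouldn't call it baseline. For baseline counts, we should bleed before any wrapping at the same time of day. For baseline conditions in the apparatus, we should habituate over many days, possibly weeks, and check that corticosterone and counts approach control values.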